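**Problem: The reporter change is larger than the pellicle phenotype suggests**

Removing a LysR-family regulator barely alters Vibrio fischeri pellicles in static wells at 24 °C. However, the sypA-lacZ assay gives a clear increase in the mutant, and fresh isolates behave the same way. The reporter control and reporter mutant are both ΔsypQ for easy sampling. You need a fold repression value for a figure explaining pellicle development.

**Possible cause:** The regulator mutation may interact with ΔsypQ. Even when shared, that deletion can produce roughly twofold apparent repression that nearly vanishes in polysaccharide-producing cells.

**Remedy:** Move the same single-copy reporter into wild type and mutant with syp intact. Grow all four strains statically in pellicle medium at 24 °C, then disperse each whole culture before reading OD600 and activity. Use the intact pair's ratio, with its confidence interval, in the figure. Compare it with the ΔsypQ ratio as a separate interaction test. Evidence for this problem is limited, so that comparison decides whether it affects your regulator.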